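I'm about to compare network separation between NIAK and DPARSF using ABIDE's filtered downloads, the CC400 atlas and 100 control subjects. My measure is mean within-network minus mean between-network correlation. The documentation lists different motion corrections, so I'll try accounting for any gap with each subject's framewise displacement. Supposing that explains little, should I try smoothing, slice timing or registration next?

All your candidates come from a list of declared differences. Such a list omits any step that both providers claim but only one delivered, and working down it will never uncover that step. You just end up blaming whichever item is left.

For you, that step is the band-pass. ABIDE's NIAK series are identical under "filtered" and "unfiltered", for no known reason, while DPARSF and the other two pipelines really are filtered. This should lower NIAK's relative separation a little, and you might attribute the loss to registration.

So check filtering next, or better still, before motion. Get both variants and find the maximum absolute difference per subject, looking for zeros. Then plot spectra with the right repetition time for each site, and see which series fall away above 0.1 Hz. Recalculate your gap with unfiltered data on both sides, and report the change as the mismatch's contribution.

Expect much of a large gap to survive, since NIAK's separation stays weak even after matching. If it is near zero, check region ordering and alignment, and then vary your other candidates singly.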